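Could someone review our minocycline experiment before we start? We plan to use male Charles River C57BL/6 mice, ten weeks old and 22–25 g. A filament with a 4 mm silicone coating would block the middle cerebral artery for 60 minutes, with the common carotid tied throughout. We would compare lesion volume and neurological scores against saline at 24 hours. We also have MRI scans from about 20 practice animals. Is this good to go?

Not yet, because both the carotid tie and the long coating can infarct the posterior cerebral artery territory. The tie interrupts its carotid supply, while the coating probably blocks the artery's origin. Mice affected after carotid closure have roughly twice the lesion volume and worse deficits, so a few extra in either group could distort both outcomes.

Results aren't consistent across labs, so start with your practice scans. Get someone blinded to score the hippocampus and thalamus, and account for mice that died early or were excluded. If you see no posterior infarcts, keep your protocol and score them separately during the study, since 20 clear scans can't rule out a low rate.

If you do see them, this operation avoids them while keeping ischemia deep:

1. Expose the pterygopalatine artery. One way is to pull the hyoid rostrally and divide the occipital artery.
2. Put a temporary tie on the pterygopalatine artery. Leaving both it and the carotid open lets collateral flow weaken the ischemia.
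3. Pass a filament with a 1.5 mm coating through the external carotid. A 0.23 mm tip works at your animals' weight. Don't keep the 4 mm version, which can cause posterior infarcts even with the carotid open.
4. Keep the common carotid open for the whole occlusion, and verify by laser Doppler that cortical flow drops by more than 80%.
5. At 60 minutes, remove the filament and undo the tie.

Budget for training and about 10–15 minutes more than common carotid insertion takes. Randomize pilot animals between this operation and your present one. If posterior infarcts persist, check filament depth, carotid patency and the posterior artery's basilar connection, whose absence may make some mice susceptible. If they become rarer and the flow drop still exceeds 80%, use the new operation for your minocycline study.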